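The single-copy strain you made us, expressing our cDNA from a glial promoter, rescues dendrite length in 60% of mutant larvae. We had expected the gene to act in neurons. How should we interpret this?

The gene may well act in glia, which help anchor sensory dendrites as they extend. Assuming 60% is well above your mutant baseline, the main alternative is that the promoter also fires in embryonic neurons or their precursors, which can happen even at single copy.

1. Check the promoter's expression in embryos during dendrite extension, since larval specificity doesn't establish this.
2. Compare rescue using a second glial promoter and an early neuronal one, scoring about 50 animals each, blind.
3. Test necessity by mosaic analysis or glial depletion, since rescue only shows sufficiency.

Partial rescue could reflect low or late expression. If adding neuronal expression completes it, the gene may act in both.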